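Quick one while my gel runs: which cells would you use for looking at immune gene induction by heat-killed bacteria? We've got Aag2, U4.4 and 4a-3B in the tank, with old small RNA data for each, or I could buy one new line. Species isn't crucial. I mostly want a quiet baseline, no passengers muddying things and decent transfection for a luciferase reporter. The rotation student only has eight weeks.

I'd use Aag2, ideally spending your one purchase on a derivative cleared of its persistent viruses, provided the supplier can document that and deliver promptly. Aag2 responds well to heat-killed bacteria and transfects decently, but ordinary stocks usually carry cell fusing agent virus and Phasi Charoen-like virus. Clonal doesn't necessarily mean clean, so ask for RT-PCR results for both.

If that would take over a fortnight, start with your U4.4, provided it screens clean and induces well in a pilot. I'd put 4a-3B last because its basal immune gene expression can be high. Drosophila S2 cells have excellent reporters, but often carry viruses too.

Before ordering, spend an afternoon assembling your old small RNA reads and looking for viral contigs with a 21 nucleotide peak. Even if you find none, test current stocks by PCR or RT-PCR, including both viruses above, densovirus and mycoplasma. Small RNAs show what the silencing pathways process, and densovirus can persist without appearing even in a good library, though how often is unclear. Use two densovirus amplicons and a host gene control.

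For the pilot, transfect a cecropin or defensin promoter reporter with a Renilla control. A day later, add washed, heat-killed E. coli at about 10 and 100 per cell, then read at 6 and 24 hours, checking the endogenous gene by qPCR. Use endotoxin-free plasmid preps, since bacterial carryover raises the baseline, and thaw cells now so they're ready for the student.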